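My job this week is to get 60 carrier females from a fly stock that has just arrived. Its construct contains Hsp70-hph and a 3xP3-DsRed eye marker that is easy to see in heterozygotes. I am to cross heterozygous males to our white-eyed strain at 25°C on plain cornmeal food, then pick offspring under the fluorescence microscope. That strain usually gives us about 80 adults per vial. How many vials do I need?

Seeing Hsp70-hph makes me think about induction. On hygromycin food, basal expression from that promoter can be too low to keep carriers alive, and I would plan repeated 37°C shocks and calibrate them together with the dose.

These larvae will be eating plain cornmeal, though. Their survival does not depend on hph, and the eye marker has its own promoter, which needs no heat. I can treat this as an ordinary cross.

Half the offspring should carry the construct and half of those should be female, so I expect 80 × ¼ = 20 useful flies per vial. Three vials would meet the target on average. I will set up five in case a cross fails or yields run low.

Each vial gets three pairs and stays at 25°C. I will clear the parents after a week, before their offspring emerge, and then keep the females with red fluorescent eyes. I will also tally fluorescent and non-fluorescent flies as I sort, expecting roughly equal numbers.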